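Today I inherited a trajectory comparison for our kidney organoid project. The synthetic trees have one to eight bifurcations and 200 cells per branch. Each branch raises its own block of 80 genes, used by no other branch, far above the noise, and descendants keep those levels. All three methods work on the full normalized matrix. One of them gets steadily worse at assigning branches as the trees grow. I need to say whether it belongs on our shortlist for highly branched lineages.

Every branch has a private gene block, so each heads in a fresh direction. I would distrust a decline like this if waypoints were drawn without that constraint, as in Splatter's paths mode, where later segments can land beside earlier ones and invite false connections. Here, moving along a branch only increases its distance from earlier segments, and no projection squeezes them together. Folding cannot explain these scores. I'll plot accuracy against bifurcation count as usual, report that this method handles the larger trees poorly, and leave it off the shortlist.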